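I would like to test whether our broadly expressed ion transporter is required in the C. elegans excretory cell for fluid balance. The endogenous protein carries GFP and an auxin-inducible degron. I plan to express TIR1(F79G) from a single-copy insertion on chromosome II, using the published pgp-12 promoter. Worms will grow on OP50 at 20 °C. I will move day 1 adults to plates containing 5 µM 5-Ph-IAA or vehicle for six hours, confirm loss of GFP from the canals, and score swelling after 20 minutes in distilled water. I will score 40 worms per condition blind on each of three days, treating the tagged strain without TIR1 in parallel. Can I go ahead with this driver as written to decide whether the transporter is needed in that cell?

I first want to know what else could make these worms swell. Ligand effects are covered by the strain without TIR1, and ligand-independent degradation would show in the vehicle comparison between strains. Treating adults largely removes developmental explanations, and blind scoring on three days handles observer bias and a bad batch. Failed depletion would be visible in the canals.

That leaves me with where the protein is lost. Dark canals show that TIR1 works there, but nothing in the plan shows that it works only there. The pgp-12 promoter is known as an excretory cell driver, yet a reporter pattern is a weak guarantee for TIR1, which acts catalytically. Expression too faint to notice, whether from the promoter or the insertion's surroundings, could remove much of a target in six hours.

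Does the F79G variant protect me? It reduces degradation without ligand, but does not restrict where degradation happens with it. A single copy doesn't guarantee specificity either. Because this transporter is broadly expressed, loss from the hypodermis or intestine could plausibly disturb fluid balance, and every planned control would still look perfect. I have no evidence that this insertion leaks, but the conclusion depends on it not doing so, and the endogenous GFP makes that cheap to examine.

So I would keep the driver, with one addition before the swelling experiment. After the same six-hour treatment, I would quantify GFP in the hypodermis, intestine and other expressing tissues, including neurons where resolvable, comparing ligand, vehicle and no-TIR1 worms at identical, unsaturated settings. If the signal falls outside the excretory cell, I would change the driver or insertion site.

I expect canal depletion to work, but I am only moderately confident that it will be exclusive. If the other tissues retain their GFP, I would accept ligand- and TIR1-dependent swelling as good evidence that the excretory cell needs the transporter.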